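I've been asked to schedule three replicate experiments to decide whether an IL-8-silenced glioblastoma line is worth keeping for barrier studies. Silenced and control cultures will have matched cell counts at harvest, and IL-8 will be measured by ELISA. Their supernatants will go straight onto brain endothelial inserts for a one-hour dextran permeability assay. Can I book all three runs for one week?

Most people would ask whether silencing leaves fewer producer cells, but the counts will be matched. What bothers me is repeating a test that sets a partial loss against very strong drive. If a fraction of the input gives the whole response, every replicate will miss the loss. In mice, a systemically injected receptor blocker can spare artificially evoked dopamine release that local infusion reduces, possibly because intense stimulation overwhelms an incomplete block.

Silencing is my incomplete block, and full-strength supernatant supplies the drive. Remaining IL-8 and other factors probably saturate the endothelium, so I could abandon a useful line on three consistent negatives.

The first booking must go to a titration of control supernatant, from neat through 1:100 and onward until leakage drops. I'll lock in a dilution just below the plateau, expecting to start near 1:20. Only then will I book the three runs, with both supernatants diluted identically.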